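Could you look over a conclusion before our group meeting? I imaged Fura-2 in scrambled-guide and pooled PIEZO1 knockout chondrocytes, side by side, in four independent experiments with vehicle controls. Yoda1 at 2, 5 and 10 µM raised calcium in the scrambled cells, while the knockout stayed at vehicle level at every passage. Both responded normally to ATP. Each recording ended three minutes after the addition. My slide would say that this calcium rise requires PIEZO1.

Go ahead with that conclusion, showing vehicle-corrected peaks by genotype, matched by experiment, alongside the ATP control. Trouble arises when a lost calcium response is used to vouch for changes after days of Yoda1. Those often disappear in knockouts too, but can persist, so each needs its own test, with validated null clones before any residual is called off-target. Your claim concerns the same three minutes you measured in both genotypes, so it needs nothing further. Labs differ on slow effects, so check those directly if you ever extend the exposure.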